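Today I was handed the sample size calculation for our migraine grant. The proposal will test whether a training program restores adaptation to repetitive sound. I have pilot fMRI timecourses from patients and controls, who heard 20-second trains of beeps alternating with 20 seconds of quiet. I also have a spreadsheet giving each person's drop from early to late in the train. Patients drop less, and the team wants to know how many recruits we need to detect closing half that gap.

My target effect is only useful if that gap reflects adaptation. Every beep leaves an undershoot, and these stack up, so shallower undershoots alone could give patients smaller drops.

I'll return to the timecourses and extract transient (4–6 s), sustained (12–20 s) and offset (26–30 s) means, timed from train onset. Then I'll compare sustained responses in offset-matched subgroups and fit sustained ~ group + transient + offset.

If the gap halves, we need roughly four times the recruits. Since adjustment can also strip out real effects, I'll present both calculations.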